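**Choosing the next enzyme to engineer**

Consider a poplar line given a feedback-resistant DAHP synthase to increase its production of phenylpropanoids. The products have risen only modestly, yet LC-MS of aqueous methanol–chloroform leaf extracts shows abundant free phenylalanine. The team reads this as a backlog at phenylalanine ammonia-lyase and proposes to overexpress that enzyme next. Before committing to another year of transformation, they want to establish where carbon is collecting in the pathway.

Locating a backlog requires that each metabolite keep its identity during analysis. Arogenate does not, since approximately half becomes phenylalanine during unbuffered phase separation. A pool lying before arogenate dehydratase can thus appear to lie before the lyase, directing effort to the wrong enzyme. Both pools must be measured under alkaline conditions.

**Preparation.** Frozen powder (30–40 mg) is extracted for one hour on ice in 400 µL of methanol:chloroform (2:1) containing 25 µM norvaline and 10 µM ¹⁵N-arogenate. The label is made from prephenate and ¹⁵N-aspartate using prephenate aminotransferase. After centrifugation (20,000 × g, 5 minutes, 4 °C), each 175 µL of supernatant receives 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. This buffer provides the essential protection. The mixture is vortexed for 5 minutes and centrifuged again. Up to 250 µL of upper phase is lyophilised and taken up in 100 µL of 80% methanol containing 1 mM NaOH.

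**Measurement.** Zwitterionic HILIC is performed with an acetonitrile/water gradient, 5 mM ammonium acetate and 0.2% acetic acid. Because arogenate also decomposes in the spectrometer, both compounds appear at m/z 164.071 in negative mode. A standard locates phenylalanine, and the later peak measures arogenate.

**Calculation.** The original arogenate pool, A, is corrected using ¹⁵N-arogenate recovery, since arogenate recovers at best half as well as norvaline. After allowance for aliquots and recovery:

f = moles of ¹⁵N-phenylalanine at phenylalanine's retention time ÷ moles of ¹⁵N-arogenate added

True phenylalanine ≈ measured phenylalanine − fA

Although f should not exceed 0.05, the subtraction can matter when A is large.

**Interpretation.** If arogenate dominates, the dehydratase deserves attention first. If phenylalanine remains abundant, the lyase remains a candidate. Pool sizes suggest a bottleneck without proving it. The bias is poorly characterised outside Arabidopsis, so water and alkaline preparations of the poplar should also be compared.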